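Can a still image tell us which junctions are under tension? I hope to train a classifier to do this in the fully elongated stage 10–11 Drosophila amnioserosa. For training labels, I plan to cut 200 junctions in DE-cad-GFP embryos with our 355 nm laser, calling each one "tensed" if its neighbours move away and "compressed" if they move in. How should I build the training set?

The usual approach turns the direction of movement straight into a label, but that would fill your "tensed" class with doubtful examples. Amnioserosa junctions normally move toward a cut, and the occasional outward movement goes with cutting the nucleus underneath. Although this link rests on correlation, with no deliberate comparison behind it, your classifier could end up learning where nuclei lie.

Add Histone-RFP before collecting anything. Many of these nuclei extend beneath neighbouring cells, so careful aim at a junction does not ensure a miss. Take two-colour stacks at 0.3 µm steps and record whether each cut strikes a nucleus. Measure movement between projections from 0.8 s before and 4.8 s after cutting. Use uncut tissue to estimate drift and germband cuts to show true recoil.

Expect mostly inward responses, which you can label as planned. Admit a junction to the "tensed" class only if it moves outward beyond drift with the nuclei intact. Leave every nuclear hit out of both the training and test sets, even if that leaves too few tensed examples to train on.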